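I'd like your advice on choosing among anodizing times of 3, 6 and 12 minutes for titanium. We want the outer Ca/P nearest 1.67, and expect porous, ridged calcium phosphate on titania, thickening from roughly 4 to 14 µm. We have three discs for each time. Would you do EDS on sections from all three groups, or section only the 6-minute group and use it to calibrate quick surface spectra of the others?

Your second option carries a correction from one specimen to others with a different structure. That works when an error belongs to the instrument and stays put. When it arises in the specimen, the very treatment being compared can change it.

Anodizing time is likely to alter the ridges and pores along with the thickness. These may affect how many phosphorus X-rays escape, or how much calcium-rich material collects on top, though neither mechanism is established. A 6-minute correction could leave one group too high and drag another too low, and you would pick the wrong time with apparently calibrated numbers.

I would section all three. Surface spectra of such coatings can exceed section values by anything up to about 0.5 in Ca/P, and no single factor removes the difference. The case for sections is their better agreement with diffraction, which is not yet extensive, so collect patterns and surface spectra before sawing.

Polish each disc in conductive resin and scan from metal to surface at 12 kV, about three points per micrometer, giving at least three scans per group. Average the outermost 2 µm, or less if that reaches the titanium-rich layer, and compare the groups by mean and spread.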